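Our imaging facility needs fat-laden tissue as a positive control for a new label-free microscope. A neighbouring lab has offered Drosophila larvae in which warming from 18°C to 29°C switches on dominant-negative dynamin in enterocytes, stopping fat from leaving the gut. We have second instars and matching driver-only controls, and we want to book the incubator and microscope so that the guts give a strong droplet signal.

Stored fat changes at the rate uptake + synthesis − export − consumption. Blocking dynamin cuts export early, so droplets increase within 3 hours and are abundant by 6. They keep growing only while gains exceed losses. By 24 hours they are strongly reduced, possibly because uptake fails too, although that explanation is untested. A day of warming could therefore erase your positive control. Move larvae onto prewarmed food and dissect about 6 hours later. Because this timing rests on qualitative imaging, confirm loading in siblings with Nile red.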